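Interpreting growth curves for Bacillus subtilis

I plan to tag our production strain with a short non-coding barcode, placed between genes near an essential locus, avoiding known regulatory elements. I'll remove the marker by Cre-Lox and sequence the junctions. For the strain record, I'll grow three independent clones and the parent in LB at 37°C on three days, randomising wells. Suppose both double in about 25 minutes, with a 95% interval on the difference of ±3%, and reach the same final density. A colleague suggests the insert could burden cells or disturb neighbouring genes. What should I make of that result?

There are two ways the insert could matter, and both can be sized up. The first is metabolic burden. A short barcode and the residual lox site add roughly a hundred bases to a genome of about 4.2 million, and they encode no protein. With the marker removed, there is no resistance gene to express either, so the cost is negligible.

The second is interference with neighbouring genes. That would require the insert to disrupt a promoter, terminator or transcript, and you have placed it between genes, avoided known regulatory elements and will confirm the junctions. An unannotated element is possible, but if disturbing it impaired the nearby essential gene enough to matter, rapid growth in LB is a good place to see that, as slower doubling or a lower yield.

Your experiment tests this directly. Three independent clones guard against a quirk of one isolate, while three days and randomised wells cover run and position effects. An interval of ±3% on a 25-minute doubling time limits any difference to about 45 seconds, so this is a precise result that supports equivalence. The matching final density agrees with it.

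You can take the result at face value. Record that the barcoded strain grows like its parent in LB at 37°C, with a doubling time of about 25 minutes, any difference within ±3%, and the same final density, and go ahead with it.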